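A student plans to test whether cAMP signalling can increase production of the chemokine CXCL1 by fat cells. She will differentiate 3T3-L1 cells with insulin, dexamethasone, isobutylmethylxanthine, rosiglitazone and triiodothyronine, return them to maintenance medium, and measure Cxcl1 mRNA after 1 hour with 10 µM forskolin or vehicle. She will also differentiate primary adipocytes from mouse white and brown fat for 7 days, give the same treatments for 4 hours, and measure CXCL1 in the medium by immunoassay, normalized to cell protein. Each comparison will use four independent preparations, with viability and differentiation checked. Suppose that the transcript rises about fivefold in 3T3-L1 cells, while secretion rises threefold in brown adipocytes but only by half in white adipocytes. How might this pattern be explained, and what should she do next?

The timings fit together: Cxcl1 is a rapidly induced, short-lived transcript, so an hour can capture its rise, and four hours allows protein to accumulate. Secretion sums output over that period, so a brief fivefold transcript pulse could easily give a 1.5- to threefold gain. These are also different cell models, so the folds needn't match.

Baseline secretion could explain much of the depot difference. If brown cultures go from 1 to 3 units and white cultures from 4 to 6, both have added the same amount. That needs only a fourfold basal difference, which is plausible in primary cultures containing stromal cells, so she should compare absolute amounts too.

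Forskolin at 10 µM probably raises cAMP more strongly and persistently than a hormone would. That limits physiological claims, but her question is whether cAMP signalling can raise CXCL1, and forskolin suits that.

I would read the pattern as cAMP stimulating CXCL1 production, with a larger relative response in brown adipocytes, perhaps through stronger downstream signalling or lower basal output. Next she should treat both primary cultures with norepinephrine or the β3 agonist CL316,243, measuring mRNA and secretion over one to eight hours. A cell-permeable cAMP analogue and PKA inhibition would confirm the pathway.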